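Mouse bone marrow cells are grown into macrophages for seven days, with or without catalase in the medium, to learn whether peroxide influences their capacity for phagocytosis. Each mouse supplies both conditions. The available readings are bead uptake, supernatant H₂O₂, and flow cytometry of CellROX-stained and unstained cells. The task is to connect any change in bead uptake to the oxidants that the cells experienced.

At steady state, intracellular oxidant is roughly P/k, where P is production and k is the rate constant for removal, including outward loss. Catalase can increase net outward loss, but over days P may rise further. Medium peroxide therefore cannot establish the direction inside.

Alongside it, calculate each mouse's median fluorescence ratio, R = (treated stained − treated unstained)/(control stained − control unstained). Limited evidence suggests R can exceed one in human dendritic cells; macrophages need their own check. Then give both arms vehicle or a nontoxic, signal-lowering MitoQ dose. Reversal of catalase's effect implicates increased oxidants, while mimicry suggests loss.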